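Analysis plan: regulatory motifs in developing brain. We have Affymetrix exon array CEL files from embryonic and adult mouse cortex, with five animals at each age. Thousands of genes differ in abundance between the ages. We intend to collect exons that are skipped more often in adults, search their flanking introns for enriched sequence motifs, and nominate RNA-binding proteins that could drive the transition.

The motif search depends on correctly labeled exons, so we will summarize both exons and genes with RMA. Pairing PLIER exons with IterPLIER genes overstates the gene's change, creating false skipping in up-regulated genes and false inclusion in down-regulated ones. Our motifs could then merely describe genes induced in adults.

We will test log2 exon minus gene signal between ages. Before extracting any sequences, we will confirm that this splicing index, ΔE − ΔG, has a correlation near zero with the gene change, ΔG, and that skipping calls do not pile up in induced genes.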